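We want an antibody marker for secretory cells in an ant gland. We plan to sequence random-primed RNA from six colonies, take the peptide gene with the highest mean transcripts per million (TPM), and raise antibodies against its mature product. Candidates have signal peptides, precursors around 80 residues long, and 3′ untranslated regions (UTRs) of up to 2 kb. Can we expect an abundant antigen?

The usual objection is that one colony may be atypical, but you are averaging six.

I would be more concerned that you are measuring something large to learn about something small inside it. The surroundings then get counted as the target. Calipers on a mouse's cheek do this, taking in so much muscle that a nearly absent tumor seems substantial.

Your surroundings are the UTR. Some ant peptide genes are deeply covered there and thinly covered over the coding sequence, for reasons nobody has established. If your winner is one, its TPM will overpromise, and you might blame faint staining on a perfectly good antibody.

So you can't count on abundance yet. Rank by coding coverage instead: aligned bases from start to stop codon, divided by that length and normalised per library. Look at the winner's alignments to confirm its boundaries and see that reads cover the mature peptide. Since coding RNA doesn't guarantee a stable product, check the secretion by mass spectrometry before ordering, if you can.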